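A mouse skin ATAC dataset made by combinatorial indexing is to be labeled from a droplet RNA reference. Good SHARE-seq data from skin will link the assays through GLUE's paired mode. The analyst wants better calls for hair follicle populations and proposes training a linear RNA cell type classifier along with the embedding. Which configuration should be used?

Pairing does not rescue the classifier loss, which lowers GLUE's accuracy in paired mode too. Among deep integration methods, a substantial benefit like scDML's is unusual.

Keep paired mode, disable the label term, and transfer labels by kNN (k = 30) fitted to the embedded RNA cells. To evaluate the proposal, reserve some SHARE-seq cells, hide their pairing, and compare ATAC balanced accuracy at zero and several nonzero weights across seeds. Enable the term only for a gain exceeding seed noise, after checking for overconfidence on ATAC-only types.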